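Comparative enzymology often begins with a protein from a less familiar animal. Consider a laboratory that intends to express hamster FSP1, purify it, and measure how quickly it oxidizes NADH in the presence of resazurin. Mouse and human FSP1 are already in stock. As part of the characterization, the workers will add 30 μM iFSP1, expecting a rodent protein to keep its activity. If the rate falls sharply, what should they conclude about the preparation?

Declaring the preparation faulty would wrongly assume that rodent enzymes escape iFSP1. In this assay, the compound inhibits purified mouse FSP1 with an IC50 near 13 μM, against 0.3 μM for human. Hamster sensitivity cannot be read from those values, but the working assumption should be that high doses inhibit it too.

Titrate all three proteins side by side at equal enzyme concentration, divide initial rates by their DMSO controls, and fit against log dose across three independent runs. Keep the active hamster preparation and use its curve as the benchmark for later batches.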